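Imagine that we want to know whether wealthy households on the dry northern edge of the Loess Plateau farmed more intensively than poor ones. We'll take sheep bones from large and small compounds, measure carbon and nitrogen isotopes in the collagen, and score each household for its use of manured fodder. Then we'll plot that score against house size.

Before you score anyone, think about weeds. Wild C4 annuals in that region average about two per mil higher in leaf δ15N than biennial and perennial C3 herbs. Your wealth gradient could just be a grazing gradient. Not every lab gets the same answer, so measure the gap yourselves, in neighboring plants on unmanured land. Use δ13C and plant nitrogen content to estimate each flock's C4 share of nitrogen. Multiply that share by the gap, and subtract the result from the flock's δ15N. Plot those adjusted values, and pursue manuring only if the trend clearly survives.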